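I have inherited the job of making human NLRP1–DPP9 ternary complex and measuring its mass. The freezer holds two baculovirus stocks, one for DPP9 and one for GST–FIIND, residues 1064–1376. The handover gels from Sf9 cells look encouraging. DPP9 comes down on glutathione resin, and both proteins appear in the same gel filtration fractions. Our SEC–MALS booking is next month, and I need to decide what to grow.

Where will the third component come from? I need DPP9, a whole FIIND and a separate UPA. Autocleavage leaves ZU5 and UPA tightly assembled, so these stocks will supply too little free UPA. The gels probably show binary binding, with a Kd of about 2–4 µM. At 0.5 µM free FIIND (F), occupancy is F/(Kd + F), or roughly 15%. I would end up weighing bare DPP9.

So I need a third virus, encoding SUMO fused directly to UPA at residue 1213. The cells' SUMO proteases will uncover the native N-terminus that enters DPP9's active site. I will also switch to M1184V FIIND to limit oligomers.

After triple infection, I will capture on GST, cleave the tag and gel filter, discarding void and oligomer fractions. Then I will reinject at 0.5–1 mg/ml and fit each half of the expected double peak. A leading 250–265 kDa species fits one FIIND and one UPA per dimer, whereas 190–200 kDa means DPP9 alone.

Other labs report mixed results, so I will check against a parallel two-virus preparation.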